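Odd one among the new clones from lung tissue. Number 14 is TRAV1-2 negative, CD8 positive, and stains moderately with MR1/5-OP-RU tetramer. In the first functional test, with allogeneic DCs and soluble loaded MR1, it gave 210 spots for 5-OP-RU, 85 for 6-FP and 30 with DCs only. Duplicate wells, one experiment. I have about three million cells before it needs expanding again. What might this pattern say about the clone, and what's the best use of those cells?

My best bet is an MR1-restricted clone that prefers 5-OP-RU. It may also recognise MR1 carrying other ligands, as some TRAV1-2 negative cells do, but the 6-FP response doesn't establish that. With DCs, high doses of soluble MR1/6-FP can stimulate even a conventional MAIT clone. The cause is unknown, though contaminants in the protein are one possibility. The 30 background spots might reflect mild alloreactivity or recognition of endogenous MR1. CD8 binds MR1 too, so it may contribute to the moderate staining.

Freeze two vials of a million cells first. Put about 300,000 into expansion, reserve 50,000 for paired TCR sequencing to check clonality, and split the rest between staining and one ELISPOT.

Stain with 5-OP-RU and 6-FP tetramers separately at matched concentrations, alongside a conventional MAIT clone. Clear binding to both would support cross-reactivity, although a negative 6-FP stain won't exclude weak recognition.

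For the ELISPOT, repeat your three conditions in triplicate at the same cell input, with MR1 blocking antibody 26.5 or isotype at 10 to 20 µg/ml. Also titrate both reagents downwards. Include the conventional clone, because a shared 6-FP response at the top doses points to the assay or preparation. A response to plate-bound 6-FP tetramer without DCs would be better evidence of direct recognition. If available, add wild-type and MR1-knockout targets with no ligand or each free ligand. An MR1-dependent response without added ligand suggests self-reactivity, while an increase with 6-FP fits broader ligand tolerance.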